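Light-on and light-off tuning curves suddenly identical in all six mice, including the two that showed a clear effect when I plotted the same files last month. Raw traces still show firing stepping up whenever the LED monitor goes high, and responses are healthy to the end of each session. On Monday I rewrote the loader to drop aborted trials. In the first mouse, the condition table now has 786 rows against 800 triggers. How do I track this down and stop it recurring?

Monday's loader is almost certainly misaligning labels and triggers. If it drops 14 aborted trials from the table but keeps all 800 triggers, every label after the first abort is paired with the wrong trial. That mixes light-on with light-off and makes the curves converge. Your raw traces show that the data are fine.

To confirm it, run the first mouse through the old loader, or turn off the filter, and see whether the aborts number exactly 14. Then read the LED monitor at each trigger and compare it with the table's light label. Agreement should be perfect up to the first abort and fall to about chance afterwards if conditions were randomised.

For the fix, attach trigger times and original trial IDs to the full 800-row table, and only then drop aborted rows, so that labels and times leave together. Don't trim the triggers to 786, which makes the counts match while preserving the error. If agreement is still imperfect, inspect the first mismatch for a sort or index reset that reordered the rows. If the labels agree but the curves remain exactly identical, check whether both are being computed with the same trial mask.

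A few checks will stop it recurring:

- Make the loader raise an error unless rows and triggers match in number before filtering.
- Require the light label to match the LED monitor on every retained trial, which catches shifts that counts miss.
- Keep aborted trials in the table with a validity flag, and join by trial ID instead of row position.
- Keep one session with a clear effect and some aborts as a regression test for every loader change.
- Save the code commit with each figure.

Then rerun all six mice and regenerate anything produced since Monday, including cached files, because the stimulus labels will have shifted too. The two mice with clear effects should look much as they did last month.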